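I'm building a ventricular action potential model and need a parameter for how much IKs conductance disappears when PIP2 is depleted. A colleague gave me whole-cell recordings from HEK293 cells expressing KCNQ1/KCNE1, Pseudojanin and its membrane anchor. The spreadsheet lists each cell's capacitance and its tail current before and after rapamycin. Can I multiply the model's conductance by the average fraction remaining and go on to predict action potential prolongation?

That could badly underestimate prolongation. Pseudojanin is always active and, with its anchor, can remove nearly all of this current before rapamycin arrives. Findings vary among labs, so check these cells first.

Request matched, rapamycin-free recordings with phosphatase-dead Pseudojanin plus anchor, and confirm that no cells were excluded for small currents. Convert to pA/pF and compute, at the same voltage, basal inhibition = 1 − (mean active density / mean dead density). If it is near zero, use your fraction after comparison with time-matched dead controls. Otherwise, include the basal loss, since your fraction covers only the leftover current.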